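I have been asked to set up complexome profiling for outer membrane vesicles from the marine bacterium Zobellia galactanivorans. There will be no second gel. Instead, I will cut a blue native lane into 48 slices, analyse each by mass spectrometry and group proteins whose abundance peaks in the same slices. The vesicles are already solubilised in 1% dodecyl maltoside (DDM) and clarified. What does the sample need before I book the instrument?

I should wash some extract on a 100 kDa ultrafilter and check it on a pilot gel. Working cold and before adding dye, I will dilute 100 µl to 1 ml with native buffer containing 0.5% DDM, then spin it back to 100 µl on regenerated cellulose at around 3,000 × g. A smaller cutoff would hold back the detergent micelles.

My reason is that slicing depends on native resolution just as a second gel does. Clarified vesicle extracts can still smear, perhaps because dissolved lipid remains in the supernatant. A complex spread over many slices gives broad profiles that resemble those of unrelated proteins, and a sensitive spectrometer cannot restore the lost separation.

The benefit rests on qualitative observations in one species, so my pilot will carry equal protein from untreated extract, one wash, and a further wash in 0.1% DDM. I will check for proteins in the filtrate and for new subcomplexes. The least handled sample with sharp bands gets sliced, even if that is the untreated one.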